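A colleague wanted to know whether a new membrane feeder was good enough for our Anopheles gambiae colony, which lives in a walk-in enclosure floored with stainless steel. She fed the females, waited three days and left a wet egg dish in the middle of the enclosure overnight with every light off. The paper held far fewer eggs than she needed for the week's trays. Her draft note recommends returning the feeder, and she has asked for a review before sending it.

Blaming the feeder would treat eggs missing from the dish as eggs never laid. They may be on the steel, where this species often lays in a large unlit enclosure, perhaps mistaking it for water. She should repeat the collection with the dish next to the females' resting place and a dim lamp trained on it throughout the night, plugged into a socket that stays live. In the morning she should examine both paper and floor before judging the feeder. No best brightness is known, so she should begin with the lowest that makes the dish stand out.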